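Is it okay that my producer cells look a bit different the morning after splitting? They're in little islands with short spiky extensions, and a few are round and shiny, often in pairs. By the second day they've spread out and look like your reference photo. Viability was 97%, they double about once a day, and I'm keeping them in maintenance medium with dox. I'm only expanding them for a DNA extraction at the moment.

Yes, that's normal for the morning after a split. The islands and spiky extensions are cells attaching and starting to spread, and the round, shiny pairs are cells finishing division. With 97% viability, daily doubling and the expected appearance by day two, there's nothing to change, and the dox won't interfere with your extraction.

1. Keep them in the same medium and harvest at about 80 to 90% confluence. A T25 is usually plenty for one prep.
2. Detach and count them, spin at 300 × g for 5 minutes, and wash once with PBS.
3. Use about 1 to 2 million cells per spin column, which typically gives several micrograms of DNA or more. Most mini kits allow up to 5 million, but overloading makes the lysate viscous and can clog the column.
4. Include RNase A if you'll measure concentration by absorbance, since RNA inflates the reading.

If you aren't extracting that day, remove the PBS and freeze the pellet at −20°C or −80°C. Freeze a spare at the same time so that a repeat prep won't mean growing them again.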